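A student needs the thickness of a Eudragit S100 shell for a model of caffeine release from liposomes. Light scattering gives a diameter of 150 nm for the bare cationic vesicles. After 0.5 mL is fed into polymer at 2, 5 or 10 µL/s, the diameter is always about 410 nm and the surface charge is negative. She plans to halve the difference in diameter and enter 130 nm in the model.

Half the difference equals thickness only for unclustered vesicles. Addition time equals volume divided by rate, here 50 to 250 seconds. If charge reverses much sooner, negative early vesicles bind positive latecomers at every setting, giving similar aggregates. This probable mechanism implies that shortening addition should reduce clustering. She should therefore compare slow feeding with two-second addition and instant injection into vigorously stirred excess polymer, in replicate. If clusters persist, she should test less and more polymer, since either extreme can enlarge particles. Thickness should come from the smallest, most uniform reproducible preparation, checked by electron microscopy.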